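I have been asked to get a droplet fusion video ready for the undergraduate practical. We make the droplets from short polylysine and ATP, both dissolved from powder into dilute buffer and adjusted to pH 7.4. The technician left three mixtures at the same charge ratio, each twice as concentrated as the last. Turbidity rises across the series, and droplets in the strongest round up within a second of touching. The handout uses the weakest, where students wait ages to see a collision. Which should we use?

Is there any reason to hold back on material? There would be with a sticky, aggregation-prone protein domain dissolved straight into buffer. Those can stall as tiny droplets at high concentration and even lose turbidity, so that dilution helps. Here I have a simple coacervate whose droplets merge promptly in the strongest mixture. It is plainly liquid at the concentration I would use, so the ordinary reasoning applies.

The dense-phase volume fraction is roughly (C − Csat)/(Cdense − Csat), using the total, saturation and dense-phase concentrations. That is only approximate for two components, but the direction is clear. More material gives more dense phase and more collisions, and the weakest mixture is slow because there is little in it to collide.

I will switch the handout to the strongest mixture, keeping the charge ratio, buffer and pH as they are. Students can mix it fresh, load a passivated chamber and focus just above the glass, where settling droplets meet. I will record the demonstration video the same way this afternoon.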